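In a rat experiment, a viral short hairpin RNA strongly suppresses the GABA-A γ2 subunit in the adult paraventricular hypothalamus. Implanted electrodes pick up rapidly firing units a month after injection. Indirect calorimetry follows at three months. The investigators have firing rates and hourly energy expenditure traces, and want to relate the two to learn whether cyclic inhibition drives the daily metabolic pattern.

Electrodes report only cells that are alive to fire. Approximate the nucleus's output as O = N × r, where N is neuron number and r is mean firing rate. Inferring high late output from high early r assumes N stays fixed. But sustained disinhibition can kill adult neurons by weeks eight to twelve, so O may collapse while every recorded unit looks active.

N therefore needs its own measurement. Count neurons independently of the viral marker and stain for cleaved caspase-3 at four, eight and twelve weeks, including scrambled-hairpin controls. The evidence comes from mouse deletion, so this also establishes whether it applies to rat knockdown. Start calorimetry before any decline.

Next write inhibition as I(t) = M + A cos(2πt/24), with t in hours. Testing rhythm means removing amplitude A while preserving mean M and N. Knockdown lowers M and endangers N. Instead, replace native γ2 in adults with a constitutive, hairpin-resistant copy. Confirm constant, near-normal protein at four daily times, preserved currents without day–night differences, and endpoint survival. Only then does flattened metabolism point to A.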